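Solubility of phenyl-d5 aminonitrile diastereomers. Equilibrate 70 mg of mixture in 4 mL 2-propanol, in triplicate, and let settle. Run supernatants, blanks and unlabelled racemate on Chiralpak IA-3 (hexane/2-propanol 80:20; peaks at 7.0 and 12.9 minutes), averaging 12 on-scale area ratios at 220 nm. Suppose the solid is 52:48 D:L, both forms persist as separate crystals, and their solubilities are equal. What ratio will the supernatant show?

The supernatant will show a D:L ratio of 50:50, within measurement precision.

As long as both forms remain as separate crystals, each dissolves until it reaches its own saturation concentration. That concentration does not depend on how much of the solid is present. Equal solubilities therefore give equal dissolved concentrations, and the 52:48 composition of the solid does not carry over into solution. Because equal amounts dissolve, the excess of D stays in the solid, which becomes slightly richer in D than the starting mixture.

The later peak will be broader, so integration could slightly favour one form and mimic a solubility difference. To mislead, that bias would have to affect the samples without appearing in the unlabelled racemate, which is truly 50:50 and runs at essentially the same retention times under the same conditions. The two labelled forms also have effectively identical absorbance at 220 nm. The peaks are almost six minutes apart and on scale, the blanks reveal any background beneath them, and averaging 12 ratios reduces random injection noise roughly three- to fourfold. Measurement error is therefore no reason to expect an imbalance relative to the racemate, and a 52:48 solution, with an area ratio of about 1.08, would be readily distinguished.

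The expected entry for all three supernatants is a D/L area ratio of about 1.00, matching the racemate and corresponding to no diastereomeric excess in solution.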